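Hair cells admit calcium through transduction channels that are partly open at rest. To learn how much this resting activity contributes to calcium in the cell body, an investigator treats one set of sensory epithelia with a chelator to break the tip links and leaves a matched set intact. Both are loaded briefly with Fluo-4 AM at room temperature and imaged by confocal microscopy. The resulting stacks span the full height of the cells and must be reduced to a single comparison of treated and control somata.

The bright zone beneath the cuticular plate is speckled, and it remains bright after tip links break. Mitochondria and vesicles crowd this region and appear to trap dye, even during brief, cool loading. Including them hides the response. If a fraction f of control fluorescence is trapped and the cytosolic treated/control ratio is r, the measured ratio is f + (1 − f)r. With half the signal trapped, a 50% decrease looks like 25%.

Measure the lower half of the cell instead. Reslice unsaturated stacks along the long axis, and plot bundle-to-base intensity in several cells from each group. Draw a box from halfway down the soma to just inside the basal pole, lowering its top edge for all groups if puncta extend further. Exclude extruding cells and those with splayed bundles, then divide mean intensity by the matched control mean. Expect breaking tip links to roughly halve this signal.

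This expectation is an uncalibrated figure from chick cochlea, and trapping is an inference, so repeat the profiles for each new preparation.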